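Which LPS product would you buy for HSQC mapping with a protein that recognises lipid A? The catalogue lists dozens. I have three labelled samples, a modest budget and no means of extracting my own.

I would buy smooth E. coli LPS, such as O111:B4, purified of protein and nucleic acid. It contains the lipid A your protein recognises, and its O-antigen improves dispersal, whereas poorly soluble rough LPS can make a real binder look inactive, even in detergent. This may not hold for every protein or commercial serotype, so start with one small vial. Skip monophosphoryl or detoxified versions, which lack groups your protein may need.

Make a stock of about 5 mg/mL with warming, vortexing and bath sonication, then dialyse it in the same beaker as the protein, since small pH differences produce convincing false shifts. Store it in glass and sonicate again before use. Try the highest planned concentration on unlabelled protein first to check for precipitation.

Titrate the first labelled sample without detergent from about 0.1 mg/mL, checking intensities before each addition. If they hold, continue to about 0.8 mg/mL, or towards 2 mg/mL if shifts are weak. Expect small shifts without saturation. Smooth LPS still aggregates, and binding to its micelles can erase a whole domain's signals. That identifies a binding domain but no site, and lower doses may not recover shifts.

If the peaks simply fade, use the second sample with ligand dispersed in DPC or DHPC micelles, comparing against protein in the same detergent concentration and confirming that it stays folded. For this, consider Avanti's Kdo2-Lipid A, a chemically defined Re LPS of about 2.3 kDa, at 0, 0.1, 0.25, 0.5, 1 and 2 equivalents from a 1 mM stock. One milligram is about 430 nmol, against 50 nmol of protein in 500 µL at 100 µM, so 1 to 2 mg is plenty. Salmonella minnesota R595 LPS is cheaper but more heterogeneous, and Ra or Rc is better if the core sugars contribute.

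Keep the third sample for repeating whichever condition works. If your probe has the sensitivity, 3 mm tubes need only about 180 µL and will at least double your number of attempts.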